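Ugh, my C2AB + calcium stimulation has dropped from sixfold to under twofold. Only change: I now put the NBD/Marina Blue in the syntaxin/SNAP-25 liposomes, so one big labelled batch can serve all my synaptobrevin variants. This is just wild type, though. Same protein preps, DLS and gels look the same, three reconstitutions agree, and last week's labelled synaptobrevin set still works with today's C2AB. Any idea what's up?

My best bet is the dye swap itself. With C2AB and calcium, dequenching can be much stronger with the dyes in the synaptobrevin liposomes than in the t-SNARE ones, even with matched preparations. The reason is unsettled. Basic residues on the t-SNAREs may pull anionic dyes out of the opposite membrane without fusion, or a subset of synaptobrevin liposomes may fuse repeatedly. Your controls largely clear the proteins and argue against a bad reconstitution.

First compare the absolute initial rates with and without calcium, because a higher basal rate shrinks the fold stimulation just as a lower stimulated rate does. Then rule these out:

1. The mixing ratio may have changed. If you kept your usual labelled:unlabelled ratio, the t-SNARE liposomes may now be the minority. Restore the original t-SNARE and synaptobrevin lipid concentrations, and expect a smaller dequenching range if the labelled population is now in excess.
2. The lipid recipe may have travelled with the dyes. If you used your usual labelled mix for the t-SNAREs, they may have lost PIP2 or some PS, which C2AB needs on the target membrane. Use the original t-SNARE recipe, with the dyes replacing only PC or PE.
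3. The dyes may be affecting the target membrane. Headgroup-labelled lipids add bulk and negative charge, and C2AB binding could alter their fluorescence. Try halving them, and check for a direct optical effect by adding C2AB and calcium to the labelled liposomes alone.

After checking the recipe, run both labelling arrangements on one day, at 1:1 and at the old and new t:v ratios, with and without calcium. Include a soluble synaptobrevin control to subtract any SNARE-independent signal. If stimulation follows the ratio, you have your fix. If the arrangements still differ at 1:1 with matched lipids, report both, and don't quote either or their average as the extent of fusion. Add content mixing, also run both ways.

For comparing variants, you can put the dyes back with synaptobrevin, though the bigger signal isn't necessarily the truer one. You can keep most of the convenience by aliquoting one labelled lipid mix for all the variants and testing them against one big unlabelled t-SNARE batch. Confirm the key variants in both arrangements.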